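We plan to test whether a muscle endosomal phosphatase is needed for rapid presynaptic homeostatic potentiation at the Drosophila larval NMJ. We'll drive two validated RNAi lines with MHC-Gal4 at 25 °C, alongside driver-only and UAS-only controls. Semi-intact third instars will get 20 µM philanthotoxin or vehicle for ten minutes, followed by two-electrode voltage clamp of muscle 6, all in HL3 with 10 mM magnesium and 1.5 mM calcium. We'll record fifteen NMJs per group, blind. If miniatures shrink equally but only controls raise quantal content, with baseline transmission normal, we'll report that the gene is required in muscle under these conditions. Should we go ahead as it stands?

We should start with the calcium, because 1.5 mM gives much more release than the low concentrations often used for this assay. If terminals were near their ceiling, a failure to potentiate might say little about homeostasis. But 10 mM magnesium restrains release, and our claim depends on controls raising quantal content in the same saline while the knockdowns start from normal transmission. Higher calcium could conceal a defect that appears only at low release probability, though that would limit a negative result and leave our proposed conclusion intact.

Then we have to ask whether the measurement could manufacture a block. Large synaptic potentials sum nonlinearly, but voltage clamp avoids that problem by measuring currents. Philanthotoxin pushes some miniatures towards the noise, which can bias quantal content, yet equal shrinkage from normal baselines should give every genotype a similar bias. It also argues against the obvious worry with an endosomal enzyme, namely that altered glutamate receptor trafficking has changed sensitivity to the toxin.

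Might the preparation or the genetics mislead us? Overstretching the body wall can prevent rapid potentiation, but we are treating semi-intact larvae and recording blind, so handling should not selectively spoil both knockdowns. Two validated RNAi lines make a shared off-target effect unlikely, while the driver-only and UAS-only groups cover Gal4 and insertion effects. Fifteen junctions per group is reasonable for distinguishing a large compensatory increase from its absence.

That leaves what we can say about where and when the gene acts. MHC-Gal4 is active in muscle through larval life, so we cannot tell whether the phosphatase works during those ten minutes or prepares the signalling machinery beforehand. Our wording claims neither, and it does not exclude an additional neuronal role. A requirement in muscle under these conditions is just what the experiment tests.

We are confident the design supports that statement if both lines behave as described, so we will go ahead as it stands.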